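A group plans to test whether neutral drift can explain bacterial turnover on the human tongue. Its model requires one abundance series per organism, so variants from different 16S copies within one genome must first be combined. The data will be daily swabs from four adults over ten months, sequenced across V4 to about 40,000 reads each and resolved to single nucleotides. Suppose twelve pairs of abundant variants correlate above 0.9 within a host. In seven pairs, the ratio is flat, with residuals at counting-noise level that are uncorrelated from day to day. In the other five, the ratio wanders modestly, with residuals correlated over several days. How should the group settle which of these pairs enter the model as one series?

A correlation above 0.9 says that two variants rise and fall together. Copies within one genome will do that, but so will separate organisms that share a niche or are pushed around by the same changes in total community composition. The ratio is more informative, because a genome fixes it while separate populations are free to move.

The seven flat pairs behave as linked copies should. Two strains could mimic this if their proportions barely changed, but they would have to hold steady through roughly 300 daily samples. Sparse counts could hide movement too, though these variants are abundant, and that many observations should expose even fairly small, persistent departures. Yet a long record helps only if separate organisms would eventually move apart. If they depend on each other or occupy the same small habitat, their ratio might be held steady throughout. Merging them would hide just the sort of association that challenges neutrality.

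Nor is wandering decisive for the other five. Several strains could each contain both variants in different proportions, and their turnover would give the ratio a memory. These are risks whose frequency the time series cannot supply.

What independent information do we have? We have the sequences themselves. Copies within a genome usually differ by about one percent or less, and many tongue bacteria have sequenced genomes in which we can look for both.

I would have the group assign taxonomy to every variant in the twelve pairs, then search whole genomes of those taxa and their relatives. Pairs found together in one genome enter as one series, even if their ratio wanders. Pairs belonging to clearly different taxa enter as two, however flat their ratio. For close pairs that the genomes leave undecided, run the model both ways. I would be very confident in separating distant taxa, and somewhat less so in the merges, since resident strains may differ from references.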